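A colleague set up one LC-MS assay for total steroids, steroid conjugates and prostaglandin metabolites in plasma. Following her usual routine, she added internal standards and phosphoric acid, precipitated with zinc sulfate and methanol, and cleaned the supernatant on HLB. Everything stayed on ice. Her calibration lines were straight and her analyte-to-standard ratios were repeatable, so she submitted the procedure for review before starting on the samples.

Much of the steroid in plasma is bound to protein and can follow it into a precipitate. Repeatable ratios cannot exclude this, because internal standards hide losses they share. Phosphoric acid seems a natural safeguard, but it can make recovery worse.

She should replace the acid with a digestion. After adding standards, bring 500 µL of plasma to about 0.4 mg/mL proteinase K and 5 mM CaCl2, and shake vigorously at 37 °C for 15 minutes. Only then add 250 µL of 0.1 M ZnSO4 and 500 µL of cold methanol. Shake and centrifuge cold, dilute the supernatant to 25% methanol, and continue with HLB. Brief warming is generally tolerated, although any parent prostaglandins would need stability testing.

The advantage has not been widely replicated, so she should prepare digested and undigested aliquots at three spike levels. Percent recovery is 100 times the raw area for a spike added before preparation, divided by that for one added afterwards, corrected for the fraction transferred. She should also confirm that endogenous yields level off as digestion lengthens.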